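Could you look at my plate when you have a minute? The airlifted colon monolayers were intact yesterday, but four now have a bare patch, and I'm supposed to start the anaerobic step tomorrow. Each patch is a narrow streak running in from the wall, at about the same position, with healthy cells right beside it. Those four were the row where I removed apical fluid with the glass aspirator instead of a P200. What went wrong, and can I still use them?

You almost certainly scraped or sucked off the cells with the glass aspirator. Narrow streaks from the wall, in the same position and only in that row, fit the path of the tip.

I'd leave those four out of tomorrow's experiment. A gap lets bacteria into the basal medium and oxygen into the top, and wound repair can alter cytokine readouts. To see whether they're worth saving, focus through each streak today:

- If the membrane is torn or gouged, discard the insert.
- If it's intact, add 100 to 200 µL of warm medium apically (for a 6.5 mm insert) and feed as usual. Narrow scratches often close in one to three days, though differentiated cells heal more slowly.
- Once closed, airlift again for a few days to restore the mucus. Use them only if the surface doesn't flood overnight and TEER matches the undamaged wells, ideally for a pilot.

Go ahead with the other wells after a quick look in the morning, redistributing conditions so you keep your controls. If that leaves too few, drop a condition or delay the whole plate by a few days.

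From now on, tilt the plate and use the P200 against the wall, above the membrane. Leaving a few microlitres behind does no harm.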